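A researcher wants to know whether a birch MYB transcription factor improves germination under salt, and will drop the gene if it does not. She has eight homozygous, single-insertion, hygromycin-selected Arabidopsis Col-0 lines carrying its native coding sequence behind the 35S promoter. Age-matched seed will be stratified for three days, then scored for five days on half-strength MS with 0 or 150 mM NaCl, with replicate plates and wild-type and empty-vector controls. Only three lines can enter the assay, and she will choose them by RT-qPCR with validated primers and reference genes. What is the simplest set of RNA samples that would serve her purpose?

The RNA has one job, which is to identify three lines expressing the gene well enough that a negative germination result justifies dropping it. The cheapest candidate is one leaf or seedling sample per line, and that works only if its ranking carries over to a seed deciding whether to germinate.

Segregation and copy number are unlikely to upset the ranking, since every line is homozygous with a single insertion. Hygromycin resistance shows that the marker works, but does not measure its neighbour's expression. Seed age could affect both RNA and germination, but the lots are matched. None of these calls for additional samples.

Developmental stage is harder to dismiss. The 35S promoter is strong in leaves but can be weak or uneven in mature and newly imbibed seeds, and insertion sites need not affect both stages equally. The native coding sequence also retains any microRNA sites it has. Some MYB families are targeted by miR159, which is active in seeds and responds to abscisic acid, so transcript could be suppressed during salt exposure. Whether this birch gene is a target is unknown, but an excellent leaf expresser might have little transcript when it matters. She could then discard a useful gene without really testing it.

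Sampling seed on salt covers both possibilities without a time course. About a day after transfer to the light, seeds on 150 mM NaCl should mostly still be ungerminated, so the comparison will not be confounded by some lines having become seedlings. Unsalted samples would explain regulation, but would add little to choosing lines.

She should therefore prepare nine samples, one seed pool from each of the eight assay lots and one empty-vector pool, all stratified for three days and harvested after 24 hours on salt. The three highest expressers go forward. This is very likely sufficient for selection, provided that uniformly negligible expression is treated as a failure of the construct and leaves the gene untested.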